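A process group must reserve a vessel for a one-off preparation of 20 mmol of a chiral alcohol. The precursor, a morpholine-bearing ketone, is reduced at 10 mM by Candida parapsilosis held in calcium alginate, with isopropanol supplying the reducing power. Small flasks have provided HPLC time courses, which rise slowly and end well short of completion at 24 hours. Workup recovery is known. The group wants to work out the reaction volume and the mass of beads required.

Each liter contains 10 mmol of ketone. With fractional conversion X and recovery R, the volume needed is V = 20/(10XR) liters, and the bead requirement is 300V grams. Both therefore depend inversely on X.

The measured X comes from cells and gel together. The yeast's carbonyl reductase is a zinc enzyme that can also regenerate NADH from isopropanol, so viability may matter little, and zinc may support activity. The ion might also alter permeability. These explanations are untested, but fresh zinc beads can convert sluggish ketones substantially further, including those bearing amines. Sizing from calcium data alone could thus waste both capacity and ketone. Determine X for each ion first.

1. Dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and let it cool.
2. Add 4 g lyophilized cells suspended in 20 mL water, and stir for one hour.
3. Drip half into chilled 2% w/v zinc chloride and half into chilled 2% w/v calcium chloride, making 1.5–2 mm beads.
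4. After a 12-hour cure, rinse three times with 50 mM Tris at pH 7.5.
5. Shake at 30 °C, using 0.3 g beads per mL of 25 mM Tris at pH 7.0, with 10 mM ketone and 4% v/v isopropanol. Include free cells at identical biomass and ketone concentration to reveal what entrapment contributes.
6. Measure conversion at 2, 4, 8 and 24 hours, and verify enantiomeric excess.
7. Calculate V from the best conversion that gives acceptable enantiopurity.

Zinc is the first candidate because this preparation runs once. By around six cycles, expect zinc beads to keep only about a tenth of their activity, while calcium keeps over a third. The recipe is unoptimized and rests on one strain with little replication, so reserve the vessel on your own measurements. The ranking may differ with glucose-driven regeneration or a zinc-independent reductase.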